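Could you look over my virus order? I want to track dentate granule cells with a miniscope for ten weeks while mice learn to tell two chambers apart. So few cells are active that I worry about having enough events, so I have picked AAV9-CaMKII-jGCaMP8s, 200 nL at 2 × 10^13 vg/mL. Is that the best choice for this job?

Order GCaMP6f instead, even though you will lose some small events. Heavy jGCaMP8s or GCaMP6s expression in granule cells can cause generalized seizures, sometimes fatal with jGCaMP8s, while GCaMP6f seldom does. They usually cluster six to eight weeks after injection, possibly sooner with implants, so healthy early sessions prove little.

Try several dilutions in lens-implanted mice for all ten weeks, and keep the weakest that images adequately. The evidence is still thin, so check those mice and GFP controls with 24–48 hours of EEG, EMG and video each week.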